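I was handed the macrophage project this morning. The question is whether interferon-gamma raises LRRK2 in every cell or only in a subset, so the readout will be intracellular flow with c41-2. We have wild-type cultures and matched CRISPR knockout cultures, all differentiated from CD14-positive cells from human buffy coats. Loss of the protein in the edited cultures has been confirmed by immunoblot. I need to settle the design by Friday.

Will a plain comparison of wild type with knockout give me enough signal? I would doubt it with mouse macrophages, which have roughly fivefold less of the protein in culture and can disappear into staining background. For those I would want cells from Lrrk2 BAC transgenics to bring abundance up to the human range. These cultures came from human buffy coats, so they are already in that range. The ordinary comparison is the right one.

I will split each donor's wild-type and knockout cultures into treated and untreated wells. After harvest I will stain for viability, fix, permeabilize and add c41-2 at the concentration that best separates the genotypes in a short titration. Treatment could change background, so each condition gets its own knockout tube.

Specific signal will be the wild-type median minus the matching knockout median. Because the question concerns individual cells, I will also inspect the histograms to see whether the whole population moves or a separate bright group appears. I can start with the cultures we have.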